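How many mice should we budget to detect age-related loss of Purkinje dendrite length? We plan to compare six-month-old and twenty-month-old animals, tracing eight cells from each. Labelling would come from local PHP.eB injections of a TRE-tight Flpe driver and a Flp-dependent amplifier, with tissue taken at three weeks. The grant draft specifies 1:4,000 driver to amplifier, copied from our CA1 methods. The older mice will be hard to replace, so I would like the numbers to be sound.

Your sample size depends on getting eight traceable cells per mouse, and 1:4,000 may not deliver them. The ratio for sparse Purkinje labelling is around 1:30, over a hundred times more driver than you propose.

Budget a pilot first. Compare 1:30, 1:300 and 1:3,000 with unchanging amounts of amplifier and of a constitutive marker in another colour. For 1:30, inject 250 nl from a mix of 3 µl amplifier, 1 µl driver at one-tenth strength and 1 µl marker at half strength. Scale for your titres, taking 1.85 × 10^13 vg/ml driver and 1.33 × 10^13 vg/ml amplifier as the basis.

At three weeks, record the share of infected Purkinje cells labelled and the number of separable arbors. Treat 1:30 as the front-runner until those counts are in, and confirm the winner in a few old animals.

Then average dendrite length within each mouse and use the variation between mice for your power calculation. Set the cohort size once the chosen mixture yields eight usable cells at both ages.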